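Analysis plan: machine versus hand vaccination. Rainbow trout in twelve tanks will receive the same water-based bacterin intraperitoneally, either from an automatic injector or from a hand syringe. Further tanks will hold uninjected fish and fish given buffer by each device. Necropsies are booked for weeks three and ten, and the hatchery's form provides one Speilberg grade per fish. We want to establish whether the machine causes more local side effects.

Trout can develop abdominal pigment without adhesions, even after plain bacterin, whereas Speilberg grading counts pigment only at grades 5–6. Equally low grades could therefore conceal a difference between devices.

We will also grade pigmentation and adhesions separately (0 none, 1 single, 2 moderate, 3 extensive), inspecting the fat beneath the puncture. Because all these scores miss fluid and fibrin, we will record distension before opening, note free fluid, and stain injection-site and organ sections with martius scarlet blue. Each finding will be reported as affected/examined beside same-day controls.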